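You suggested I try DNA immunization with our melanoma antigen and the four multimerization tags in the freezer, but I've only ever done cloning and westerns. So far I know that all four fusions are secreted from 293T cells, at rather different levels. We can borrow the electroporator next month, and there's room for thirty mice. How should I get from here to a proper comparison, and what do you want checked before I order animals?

I'd run six groups of five: the four fusions, untagged secreted antigen and empty vector, all in the same backbone. That will reveal large differences, though probably not twofold ones.

Before ordering, sequence the plasmids and quantify secretion in three parallel transfections, including untagged antigen. Check multimerization by native PAGE or size exclusion followed by a western, and folding with a conformational antibody if available. Get an ELISA working on antigen without the tags, and confirm animal approval and hands-on training. Unequal secretion is fine, but fix or drop anything barely secreted or misfolded. If a tag is a short self-assembling peptide, keep that fusion even if it looks monomeric. Sizing can miss weak, reversible assembly, and it may still raise titers.

Use female C57BL/6 mice aged six to eight weeks if B16 challenge comes later, allowing a week to acclimatize and mixing groups across cages. Under anesthesia, inject 20 micrograms of endotoxin-free plasmid in 30 microliters of saline into the tibialis anterior, then electroporate with the owner's established settings. Have them supervise, since inconsistent delivery can swamp construct differences.

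Prebleed, immunize on days 0 and 21, and bleed on days 14 and 35. Compare log titers against untagged antigen, adding a final spleen interferon gamma ELISpot if T cells matter.

Keep DNA doses equal and report secretion alongside titers. If the best secretor wins, follow up with a dose titration before crediting multimerization.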